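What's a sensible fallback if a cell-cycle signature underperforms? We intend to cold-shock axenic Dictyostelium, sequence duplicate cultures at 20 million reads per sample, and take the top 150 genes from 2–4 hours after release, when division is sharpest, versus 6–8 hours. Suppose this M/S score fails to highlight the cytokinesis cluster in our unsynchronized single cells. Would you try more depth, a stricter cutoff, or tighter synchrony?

All three options keep the assumption that the moment of clearest activity, soon after a harsh treatment, is when the relevant genes are highest. If expression comes first and activity later, or if the treatment disturbs the opening round, you are sampling a different state. Measuring it more cleanly won't help.

In this system, 2–4 hours brackets the peak of G2 growth transcripts. Normal M/S markers tend to peak at 5–7 hours, overlapping the samples you subtract. Your score may therefore be reversed, and you could discard a perfectly good cluster on its account. Look for ribosomal protein genes among your 150, and for high scores in the translation cluster.

Simply moving earlier is unlikely to rescue it. The 1-hour genes look mitotic by annotation, yet include few M/S markers of unperturbed cells, probably because chilling distorts the first cycle.

What I'd try is redefining M/S on the build-up to the second, less synchronous division. Get hourly samples through about 10 hours, and select genes that peak at 5–7 hours and significantly exceed the 3-hour reference, ignoring 0–2 hours. Adjust those windows according to which hourly peaks overlap your cluster markers. The new signature should rise before the second division and decline afterward. This contrast hasn't been benchmarked as a classifier, and matching the clusters that guided it isn't independent evidence, so validate it with a PCNA reporter if you can.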